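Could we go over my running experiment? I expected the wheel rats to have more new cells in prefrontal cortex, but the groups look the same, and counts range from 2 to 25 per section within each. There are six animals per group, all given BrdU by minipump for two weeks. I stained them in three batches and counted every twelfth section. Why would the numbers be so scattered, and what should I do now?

Staining batch is my first bet, followed by uneven pump delivery and sparse sampling. Plot each rat's mean by batch. If the batches separate, restain spare series together with fresh HCl at a controlled temperature.

If whole animals are low regardless of batch, check their dentate gyrus. Poor labeling there too suggests delivery, so review residual pump volumes, and use daily 50 mg/kg injections next time. If the pumps fed a ventricle, BrdU may be cleared before reaching cortex, even with good dentate labeling. Check whether counts fade with distance from the ventricle, and switch to intraperitoneal injections if so.

If counts jump around within animals, count every sixth section blind at matched levels, aiming for at least 100 cells per rat, and analyze one density per animal.

Runners should also have more dentate labeling, which makes a useful positive control. If they do and cortex stays flat with systemic BrdU, any effect may be too small for six per group. Add Olig2, since most new cortical cells are glia.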